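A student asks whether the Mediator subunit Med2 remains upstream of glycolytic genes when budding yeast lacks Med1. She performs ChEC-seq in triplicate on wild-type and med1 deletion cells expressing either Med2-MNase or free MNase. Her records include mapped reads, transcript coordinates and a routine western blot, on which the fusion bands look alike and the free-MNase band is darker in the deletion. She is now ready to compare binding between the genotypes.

Question 1. Most people would divide the fusion signal by free MNase from the same genotype. Why could that give her a false loss of binding?

Answer. Her mutant contains more free enzyme, and its chromatin may also be easier to cut. Both can change where reads accumulate, so equalizing library depth is no guarantee of a fix. Should the control's upstream signal double while Med2 stays put, the ratio would halve. She can see how her controls differ by overlaying their scaled tracks.

Question 2. What should she calculate instead?

Answer. She should compare each upstream region with that gene's transcription end site in the same library. This site is nucleosome-depleted, should carry no Mediator, and met the same amount of enzyme for the same time.

Minding strand, she adds up signal across the 500 bp before the transcription start site (U) and the 500 bp centered on the end site (T). She puts both in counts per million, averages consistent replicates, and sets a floor for T where replicate ratios lose stability. Each strain receives E = log2(U/T), and the change is D = E(deletion) − E(wild type). She compares E between genotypes over her predefined glycolytic set with a Wilcoxon rank-sum test, then repeats this without end windows that overlap an adjacent gene's bound upstream region. Free MNase receives its own E, which she displays alongside and keeps out of the fusion's calculation.

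Question 3. What would let her say that Med2 is retained?

Answer. Free MNase should give low, similar scores in both genotypes, while the fusion stays clearly higher with D near zero. Any fusion shift matched by the control cannot be credited to binding. The reasoning fails if Med2 occupies gene ends or the deletion selectively changes their accessibility. Because E measures relative enrichment, small losses could go unseen, especially with a weakly cutting fusion, and a decline would have been ambiguous had fusion abundance fallen. The approach has not been benchmarked against alternatives, so she should conclude only about the set and check by ChIP.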